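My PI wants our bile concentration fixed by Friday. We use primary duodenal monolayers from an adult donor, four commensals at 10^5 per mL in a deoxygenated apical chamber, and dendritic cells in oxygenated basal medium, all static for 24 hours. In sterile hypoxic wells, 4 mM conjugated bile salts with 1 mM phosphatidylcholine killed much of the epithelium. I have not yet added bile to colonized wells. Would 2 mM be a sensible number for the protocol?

Injuries from bile and bacteria do not necessarily add up in these cultures, and they can cancel. Fasted-level bile can kill a sterile hypoxic monolayer, and unchecked commensals can multiply a few hundredfold and breach it, yet a monolayer given both can stay viable and tight. Your sterile result therefore cannot exclude 4 mM, and an untested 2 mM might allow overgrowth.

First, set up the whole model, including dendritic cells, your usual inoculum and the hypoxic chamber. Use replicate wells at 0, 2, 4 and 8 mM bile salts, holding your 4:1 ratio to phosphatidylcholine, and duplicate the series without bacteria. Leave additional sterile wells at 0 and 4 mM in air to see whether the toxicity depends on oxygen.

After 24 hours, do live/dead staining and a Lucifer Yellow assay, as dead epithelium can appear normal by brightfield or actin staining. Permeability is (basal volume × basal concentration) divided by (area × time × apical concentration). Measure basal cytokines too, and quantify all four strains by viability qPCR. If a combined well is damaged, make sure its inoculation worked before blaming the dose.

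Next, compare the combined wells with hypoxic wells that received neither addition, using the spread among replicates to set pass margins. The wells with only bile or only bacteria are allowed to fail.

Write the passing dose nearest 4 mM into the protocol. Some bile-sensitive strains will probably dwindle, which matters only if your question depends on them.

Do not expect protection near 12 mM. Should you later want higher doses, try building thicker mucus through air–liquid interface culture with vasoactive intestinal peptide, then retitrate. Mutual protection is thinly supported and unexplained, so rerun this plate for another donor or consortium, especially a strongly deconjugating one, and before adding flow or extending the exposure.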